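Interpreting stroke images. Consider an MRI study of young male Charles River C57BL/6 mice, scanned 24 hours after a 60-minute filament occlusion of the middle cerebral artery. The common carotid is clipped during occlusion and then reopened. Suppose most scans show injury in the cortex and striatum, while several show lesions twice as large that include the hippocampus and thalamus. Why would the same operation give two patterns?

The carotid feeds the posterior cerebral artery territory past a short filament, so even temporary clipping can infarct that territory too. Why only some mice succumb is unsettled. They may lack a connection to the basilar artery, or filament depth or clot may decide it. Results differ between labs, so score your own scans blind for this pattern. Then run a randomized pilot with the carotid open, a 1.5 mm filament coating, and the pterygopalatine artery temporarily tied to maintain deep ischemia. Adopt it if posterior infarcts decline and cortical flow still falls by more than 80%.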